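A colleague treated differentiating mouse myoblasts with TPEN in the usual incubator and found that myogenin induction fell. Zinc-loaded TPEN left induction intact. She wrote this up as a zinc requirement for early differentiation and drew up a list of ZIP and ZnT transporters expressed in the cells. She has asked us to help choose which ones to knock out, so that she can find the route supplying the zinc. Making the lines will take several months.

The list may cover the wrong metal, so one more experiment should come before any knockouts. Her cells were oxygenated, and under those conditions TPEN can extract tightly bound Cu(I) by trapping it as Cu(II). Zinc-loaded TPEN is blocked from taking copper as well as zinc. Her control would have looked just as good if myogenin induction depended entirely on copper.

She should differentiate one batch of cells with vehicle, TPEN, PSP-2, or PSP-2 preloaded with equimolar Cu(I). PSP-2 crosses membranes and selectively binds Cu(I). Five hours at 10 µM can roughly halve copper in fibroblasts, but myoblasts and longer exposures need their own viability titration, including the loaded complex. Spare pellets should go for inductively coupled plasma mass spectrometry.

If PSP-2 blocks induction and copper loading removes the block, copper-handling genes belong on the list, and TPEN no longer justifies a zinc-only search. If PSP-2 depletes copper yet spares induction, her knockouts become a sensible test of zinc, with iron and manganese still possible. If the loaded complex also blocks induction, she should investigate off-target effects first.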